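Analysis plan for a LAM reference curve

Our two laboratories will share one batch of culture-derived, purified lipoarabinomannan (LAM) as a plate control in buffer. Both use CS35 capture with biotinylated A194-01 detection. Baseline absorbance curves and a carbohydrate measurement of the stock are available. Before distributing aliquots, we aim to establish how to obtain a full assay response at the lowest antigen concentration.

We will deacylate a portion before titration, because native LAM's esters, including succinate, probably cover many terminal epitopes. Starting conditions will be 0.25 N NaOH for two hours at 37 °C, followed by neutralization and desalting. After matching recovered carbohydrate, we will calculate gain as mock-treated EC50 divided by deacylated EC50. We anticipate saturation at approximately 8- to 10-fold lower concentration, an expectation with limited support that this comparison will check. Only sandwich readings will count, since anchor loss weakens adsorption to polystyrene without imposing a net cost on antibody capture.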